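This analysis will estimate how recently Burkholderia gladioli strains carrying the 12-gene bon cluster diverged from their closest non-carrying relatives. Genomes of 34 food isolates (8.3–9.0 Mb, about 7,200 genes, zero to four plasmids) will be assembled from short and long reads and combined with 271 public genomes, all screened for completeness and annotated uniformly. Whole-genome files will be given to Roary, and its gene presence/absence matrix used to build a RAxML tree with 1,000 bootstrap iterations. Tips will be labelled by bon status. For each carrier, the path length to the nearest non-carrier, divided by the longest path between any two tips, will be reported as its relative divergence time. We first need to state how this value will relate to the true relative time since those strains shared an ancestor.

A small value would seem to indicate a recent split. However, these branches measure gene gain and loss, which would have to accumulate steadily to represent time. The 12 bon genes contribute little, except between near-identical strains, but one plasmid or prophage can add tens to hundreds of genes at once. That can separate close relatives, while shared elements draw distant strains together. Dividing by the longest path cannot correct this. The value therefore reflects gene-content difference, and may overstate or understate relative time or identify the wrong nearest relative. Divergence will instead be estimated from a recombination-filtered core-genome sequence tree, checked for clock-like behaviour, with bon status mapped afterwards.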